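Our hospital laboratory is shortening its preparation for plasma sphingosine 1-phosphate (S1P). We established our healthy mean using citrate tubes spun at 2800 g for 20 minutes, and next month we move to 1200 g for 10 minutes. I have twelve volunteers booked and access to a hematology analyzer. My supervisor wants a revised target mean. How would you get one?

Begin with the hematology analyzer, because the direction depends on what your shorter spin leaves behind. Those settings clear most platelets in some laboratories and leave many in others, and nobody knows why.

Simply raising the target to allow for extra platelets could send you the wrong way. Your old spin was long and hard enough to add a little S1P, perhaps from tightly packed red cells. If counts show that the new spin removes platelets, expect a slightly lower target. Only then pencil in 0.9 times the old mean, and treat that as a guess.

Experience elsewhere is mixed, so let your volunteers settle it:

1. Divide each fresh draw between the two protocols and spin immediately.
2. Count platelets in both plasmas. If the new one retains many, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing, and make that routine.
3. Assay the pairs together with the same citrate correction.
4. Average ln(new/old), find its confidence interval, and exponentiate both.
5. Multiply your established mean by the resulting factor.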